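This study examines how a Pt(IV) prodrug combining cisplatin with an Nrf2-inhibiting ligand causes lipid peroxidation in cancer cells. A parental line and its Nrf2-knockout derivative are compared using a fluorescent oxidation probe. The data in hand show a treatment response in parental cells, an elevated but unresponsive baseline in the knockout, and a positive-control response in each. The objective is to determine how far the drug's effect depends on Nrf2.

Rationale. The genotype contrast alone may overstate target dependence. Nrf2 helps maintain cellular reductants, so its deletion may hinder the reduction that liberates both payloads. An elevated baseline is compatible with this, and the positive control excludes only assay saturation.

Treatment arms. Each genotype will receive vehicle, prodrug, cisplatin, ligand, and cisplatin with ligand at equimolar doses. Ligand-free Pt(IV) will not substitute for cisplatin, because it too requires reduction. Early and late samples will distinguish delayed from absent activation.

Primary analysis. Uptake, defined as total platinum per cell, and release, defined as DNA-bound platinum divided by total cellular platinum, will be compared between genotypes at every time. The following rules will govern the conclusion.

- Lower release at comparable uptake will be classed as impaired activation.
- Comparable uptake and release, with assay headroom, will support target dependence.
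- A knockout response to cisplatin but not prodrug will raise suspicion of impaired uptake or activation, regardless of glutathione.

Descriptive analysis. Peroxidation will be presented as both baselines and fold changes. Absolute glutathione will be tabulated for treated and untreated cells of each genotype, with depletion equal to 1 − treated/vehicle. These values will neither establish nor exclude an activation defect, since intracellular reduction can rely on protein cysteines.

Supporting analyses. Nrf2 overexpression will probe the target without limiting activation, and an attenuated but surviving response will suggest partial dependence. A ligand that suppresses Nrf2 targets without causing peroxidation will be described as a possible sensitizer to platinum.

Limitations. Reports on the glutathione requirement of Pt(IV) drugs conflict, and the concern may not apply to this compound. Uptake and release will therefore also be measured in parental cells depleted with buthionine sulfoximine. Pending these controls, the finding will be reported solely as an absent response in the knockout.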